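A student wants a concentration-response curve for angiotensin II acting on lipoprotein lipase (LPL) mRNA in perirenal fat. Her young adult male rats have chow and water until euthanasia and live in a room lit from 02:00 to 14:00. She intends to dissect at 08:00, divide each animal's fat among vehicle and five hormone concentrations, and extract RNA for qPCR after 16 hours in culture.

Her schedule can stand. Morning dissection risks a false negative when it falls near lights-on, because perirenal fat can then be unresponsive even in fed rats, probably for lack of the signal relay phospholipase C β4. In this room, however, 08:00 is six hours after lights-on, which is the recommended time for fed donors.

She should proceed with the usual analysis. Subtract reference-gene Ct from LPL Ct to obtain ΔCt, subtract the same rat's vehicle ΔCt to obtain ΔΔCt, and plot 2^(−ΔΔCt) against log concentration.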